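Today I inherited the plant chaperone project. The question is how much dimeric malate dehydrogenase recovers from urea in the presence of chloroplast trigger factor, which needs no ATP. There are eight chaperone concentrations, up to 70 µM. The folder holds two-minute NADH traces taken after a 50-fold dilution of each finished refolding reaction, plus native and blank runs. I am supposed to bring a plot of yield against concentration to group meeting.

What would two minutes actually count? I would mostly see dimers that already existed. Nearly folded monomers could still be cycling on and off the chaperone, and my top sample carries 1.4 µM of it into the assay. If that delays pairing, early slopes could make a helpful chaperone look inhibitory.

I will rerun that sample first, reading every ten seconds from mixing, provisionally for an hour. I need to get well beyond any acceleration with substrate to spare. Then I will run the series at one enzyme concentration and dilution.

For each curve, I will use a moving window to find the steepest stretch that stays linear. My percent yield is 100 times that slope divided by the steepest native slope, both blank-corrected. I will also note the lag, where that line crosses the starting absorbance. Early substrate exhaustion gives me only a minimum yield.

I am borrowing this reasoning from GAPDH, so I should test it. Does more chaperone lengthen the lag? Does more enzyme at the same ratio shorten it? If activation takes about as long as refolding from urea, I may be counting fresh folding in the cuvette.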